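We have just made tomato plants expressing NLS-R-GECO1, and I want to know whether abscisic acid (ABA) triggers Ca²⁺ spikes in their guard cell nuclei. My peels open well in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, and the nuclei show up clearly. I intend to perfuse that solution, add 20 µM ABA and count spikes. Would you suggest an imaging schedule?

A quick spike count could attribute activity to ABA that your solution caused. In Arabidopsis guard cells, 20 µM CaCl₂ is enough to set nuclei fluctuating despite 50 mM KCl. That knowledge comes from a single laboratory, and tomato may differ, so settle the buffer first.

Give peels three hours of light in your complete solution. Image some in that solution and others in the same recipe minus CaCl₂, without chelator, for 50 minutes. Include a switch to vehicle at minute five. If traces wander without calcium, inspect focus and calcium carryover.

If omission gives quiet nuclei, use that buffer for a five-minute baseline followed by 45 minutes of ABA, acquiring every ten seconds. Bringing calcium back with the hormone would apply two stimuli at once. Close with 100 mM CaCl₂ for five minutes to check the reporter, then compare spikes with the vehicle control.

Keep withdrawal brief. Should ABA do nothing, test ABA plus restored calcium against restored calcium alone before calling tomato unresponsive.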